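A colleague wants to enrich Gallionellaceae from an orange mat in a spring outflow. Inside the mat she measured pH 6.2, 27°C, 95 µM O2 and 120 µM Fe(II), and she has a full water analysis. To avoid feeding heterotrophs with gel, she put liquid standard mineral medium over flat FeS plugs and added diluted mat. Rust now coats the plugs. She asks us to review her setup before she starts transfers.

I would rebuild the tubes first. Iron oxidizers sink with their oxides, so hers are probably lying on FeS, where oxygen is nearly zero, far from the mat's 95 µM. They need an FeS-free shelf to land on.

She should set 1–2 mL of medium with 0.5% agarose in a 10 mL screw-cap tube. With the tube tilted 45°, she should then set 0.5–0.8 mL of autoclaved 1:1 FeS suspension and medium, containing 1.3% agarose, on one side, leaving some base bare. Over this go 4 mL of liquid and an air headspace. The medium should copy the spring's Na, K, Mg, Ca, pH and alkalinity, with ammonium, phosphate, vitamins and trace metals added.

The settling explanation is inferred from cell-free tubes, so she should follow shelf O2 and Fe(II) in her own blanks for two weeks, adjusting plug size or liquid depth toward field values. She can then inoculate 100 µL of 10^-4 to 10^-6 dilutions, incubate for 14 days in darkness at 27°C, and screen shelf deposits by qPCR.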